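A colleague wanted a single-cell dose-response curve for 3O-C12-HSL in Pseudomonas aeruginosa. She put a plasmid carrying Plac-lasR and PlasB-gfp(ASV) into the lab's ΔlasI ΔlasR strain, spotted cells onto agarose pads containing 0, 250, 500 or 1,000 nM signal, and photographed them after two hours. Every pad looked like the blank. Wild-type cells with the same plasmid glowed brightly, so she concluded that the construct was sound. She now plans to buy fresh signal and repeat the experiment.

The glowing wild type has its own chromosomal lasR, whereas the dark strain depends entirely on the plasmid's copy. Her control therefore says nothing about Plac-lasR, which can fail to provide detectable receptor activity in P. aeruginosa even without LacI. Fresh signal would not cure that. She should proceed as follows.

1. Put the reporter into a ΔlasI strain that retains lasR. Expose this strain and the double mutant to solvent alone and to 1 µM signal for about six hours.

2. If only the lasR-intact strain lights up, use it and treat the receptor as chromosomally supplied. If the deletion is essential, express lasR from a promoter validated in that host and repeat the test.

3. Move induced cells into buffer without nutrients or signal, and fit F(t) = A·exp(−kt) + background. The half-life is ln(2)/k and may be around six hours despite the ASV tag. With constant production and growth rate µ, the half-time to steady state is ln(2)/(k + µ). Fluorescence can thus take hours to level off and longer to reset.

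4. Begin each run with uninduced exponential cells and image for six hours or more. Pick the endpoint from both low and high doses, because a two-hour photograph can miss late responses to weak signal.

5. Replace the narrow series with a solvent control and log-spaced doses from about 1 nM to at least 10 µM. Her present doses could all lie on the plateau or all fall short of it. Confirm that the curve flattens, then add closely spaced doses around its midpoint.

6. Report intensity as well as fraction ON, which saturates earlier. Measure growth at each dose, since division dilutes GFP.

The receptor and timing evidence is narrow, and other labs' experience varies, so these checks must decide what holds for her strain.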